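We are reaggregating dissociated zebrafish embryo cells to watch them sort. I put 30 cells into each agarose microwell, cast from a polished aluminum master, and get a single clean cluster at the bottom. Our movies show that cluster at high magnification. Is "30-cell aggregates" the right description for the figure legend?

Treat 30 as an upper limit until you have inspected the walls. Even a polished master can tear agarose on removal, leaving crevices that hold cells for days while the rest cluster normally. Up to about half might be missing, though that figure is tentative and your cells may differ.

At your starting time, focus from rim to floor in several wells per casting. Subtract cells outside the cluster from the counted delivery, and report both numbers. Otherwise, write "30 cells seeded per well; incorporation was not measured."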